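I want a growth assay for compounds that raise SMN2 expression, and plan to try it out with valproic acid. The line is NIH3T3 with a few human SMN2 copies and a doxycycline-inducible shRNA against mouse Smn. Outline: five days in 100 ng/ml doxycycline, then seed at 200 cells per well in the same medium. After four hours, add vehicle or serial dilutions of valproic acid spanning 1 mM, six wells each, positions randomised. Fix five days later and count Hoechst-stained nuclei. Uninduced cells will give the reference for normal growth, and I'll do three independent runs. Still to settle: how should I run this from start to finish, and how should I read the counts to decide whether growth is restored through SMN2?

Let's imagine we report rescue, every control behaves, and we're wrong. What did we miss? Neither vehicle nor uninduced wells tell us whether the extra growth needed SMN2.

Perhaps valproate weakened the knockdown and mouse Smn returned. It does alter transcription broadly, but it would have to undo five days of established silencing with doxycycline still present. Inhibiting histone deacetylases generally favours transgene expression, and valproate has no obvious way to compete with doxycycline. That makes escape unlikely, though worth checking once.

Could it simply stimulate growth? At millimolar concentrations it usually slows fibroblasts, so we're more likely to lose real rescue at the top doses than to invent it.

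So we can run the plan. We induce for five days, seed evenly, and fix spare wells at four hours for starting counts. We dose in twofold steps from about 0.06 to 4 mM, including uninduced cells, and renew drug and doxycycline every two to three days. After five days we fix, stain and count intact nuclei across whole wells, checking that the reference remains subconfluent. For each run, we calculate doublings and the fraction of the gap between induced and uninduced vehicle wells that treatment closes. We expect modest, dose-dependent rescue that falls away with toxicity, and SMN2 is its likeliest source. To establish that, we confirm in larger parallel cultures that full-length SMN2 transcript and SMN protein rise while mouse Smn mRNA stays low, and that a matched knockdown line lacking SMN2 isn't rescued.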